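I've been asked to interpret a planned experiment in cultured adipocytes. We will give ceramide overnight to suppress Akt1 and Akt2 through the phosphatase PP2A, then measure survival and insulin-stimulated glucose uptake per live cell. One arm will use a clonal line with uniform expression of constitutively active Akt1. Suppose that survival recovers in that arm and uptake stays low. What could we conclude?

The usual objection would be that too few cells carry the construct, but uniform expression disposes of that.

What bothers me is that we take away two kinases and give back one. If close relatives have separate duties, the replacement can work perfectly and still leave its sibling's duties unattended. A recovered readout is then no positive control for the other readout.

So better survival would tell me that the construct does Akt1's work, while Akt2 would still be inhibited. Calling the uptake defect Akt-independent could erase a real branch. Akt2's known importance in glucose handling makes specialization my first suspect, though I can't assume it for this line.

I could conclude only that active Akt1 was insufficient to restore uptake. To go further, I'll knock down each isoform by itself, blot to see that the other survives, and measure both outputs in parallel. I'll check whether two different pan-Akt inhibitors lower uptake without ceramide, and whether reducing PP2A blunts ceramide's effect. If those agree and uptake tracks Akt2, I'll write "probably through Akt2" and ask for an active Akt2 rescue.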